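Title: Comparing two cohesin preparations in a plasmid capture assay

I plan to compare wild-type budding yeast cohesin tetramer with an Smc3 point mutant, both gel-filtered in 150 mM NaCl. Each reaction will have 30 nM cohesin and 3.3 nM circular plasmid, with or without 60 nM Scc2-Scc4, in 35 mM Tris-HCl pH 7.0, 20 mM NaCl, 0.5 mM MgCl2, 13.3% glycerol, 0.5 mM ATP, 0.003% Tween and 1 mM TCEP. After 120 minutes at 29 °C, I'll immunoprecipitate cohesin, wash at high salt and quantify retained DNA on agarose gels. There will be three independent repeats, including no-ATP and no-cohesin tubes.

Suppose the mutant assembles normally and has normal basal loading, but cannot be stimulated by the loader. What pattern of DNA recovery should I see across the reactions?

A misleading result with clean controls would require DNA retention that depends on cohesin and ATP but does not reflect loading by intact complexes. The step to examine is the transfer from 150 mM NaCl into low salt, since the earlier gel filtration cannot show whether cohesin subsequently aggregates or dissociates.

Aggregation would have to trap enough plasmid to rival real loading and survive the high-salt wash. That is unlikely here. Cohesin is dilute at 30 nM, glycerol and Tween discourage aggregation, and Tris and salt carried over with the proteins raise the ionic strength above that of the NaCl alone. Nonspecific trapping should also appear without ATP. Dissociation is no more persuasive, because low salt does not generally disrupt the ring interfaces, and extensive breakdown would abolish wild-type loading as well. Low salt mainly favours the initial DNA contacts, while the wash removes DNA held only electrostatically.

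Saturation could also conceal stimulation if basal loading captured nearly all the plasmid within two hours. Although there are about nine cohesins per plasmid, unassisted loading is inefficient, so room for an increase should remain.

The no-cohesin tubes should therefore contain essentially no recovered DNA, and the no-ATP tubes should be at or near background. With ATP but no loader, wild type and mutant should give similar, modest recovery. Adding Scc2-Scc4 should raise wild-type recovery clearly, plausibly severalfold, while the mutant stays at its basal level. The ratio of recovery with and without loader should be well above one for wild type and about one for the mutant.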